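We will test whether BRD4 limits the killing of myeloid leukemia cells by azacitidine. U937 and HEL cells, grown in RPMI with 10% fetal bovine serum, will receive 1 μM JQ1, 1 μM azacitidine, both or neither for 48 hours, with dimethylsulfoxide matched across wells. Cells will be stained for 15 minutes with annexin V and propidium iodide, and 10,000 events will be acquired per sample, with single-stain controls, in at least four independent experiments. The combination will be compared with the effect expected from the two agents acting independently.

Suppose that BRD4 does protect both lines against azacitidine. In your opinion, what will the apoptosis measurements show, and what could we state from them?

Let's imagine that BRD4 is protective, our controls look fine, and yet the combination shows no extra killing. Where could we have lost the effect? JQ1 tends to arrest these cells in G1, while azacitidine needs S phase to enter DNA, so one drug could shield cells from the other. For that to dominate, arrest would have to precede most incorporation. But we add both together, arrest develops over many hours, and azacitidine hydrolyses in medium, so much of its uptake happens early. Most also enters RNA, which does not require replication. We might blunt the interaction, but we are unlikely to erase it.

Next, could JQ1 alone kill so many cells that we have no room to see more? We would need most cells to be dead already. At 48 hours, JQ1 is generally more cytostatic than lethal, and 1 μM azacitidine is a moderate dose, so we should have room. Our single-drug wells would reveal a ceiling anyway.

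Finally, could we get the right result and name the wrong protein? JQ1 also inhibits BRD2 and BRD3, and none of our controls separates them from BRD4. That doesn't alter the predicted measurements, but it limits our wording.

So we should expect modest increases in annexin V-positive cells with each drug, and the most with the combination, probably exceeding independence in both lines, though by different margins. We should count both propidium iodide-negative and double-positive cells and calculate independence from vehicle-normalised survival. For illustration, if the single drugs leave 85% and 80% viable, independence predicts 68%, and we would look for reproducibly less than that. We could then state that BET inhibition enhances azacitidine-induced apoptosis at these doses and this time, consistent with BRD4 limiting the killing. Assigning the effect specifically to BRD4 would take a knockdown or selective degradation.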